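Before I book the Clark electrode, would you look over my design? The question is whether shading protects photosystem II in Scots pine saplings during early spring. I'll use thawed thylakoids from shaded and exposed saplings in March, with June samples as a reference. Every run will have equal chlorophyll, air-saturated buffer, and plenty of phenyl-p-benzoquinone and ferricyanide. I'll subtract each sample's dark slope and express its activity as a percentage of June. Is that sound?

The sampling is reasonable, but the air-saturated buffer needs to change. Pine thylakoids that have been frozen and thawed can use up oxygen during illumination, and supplying acceptors does not prevent it. Your dark slopes will not capture that loss. March traces can fall below their starting level even though photosystem II works, and your June reference can turn downward as well. An apparent benefit of shade could therefore reflect a difference in uptake.

Keep the acceptors and equal chlorophyll, but bring the buffer to zero oxygen with nitrogen before each run. After adding the membranes, bubbling on for 8–10 seconds until the reading is zero again is a workable way to remove the oxygen they introduce. Then close off the gas, seal, and record 60 seconds of illumination.

Describe the results as net, since oxygen released during the run could be taken up again. For rates, inspect the curvature and first try an early linear slope corrected for drift. Go ahead once shaded, exposed and June samples all receive the same purge.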